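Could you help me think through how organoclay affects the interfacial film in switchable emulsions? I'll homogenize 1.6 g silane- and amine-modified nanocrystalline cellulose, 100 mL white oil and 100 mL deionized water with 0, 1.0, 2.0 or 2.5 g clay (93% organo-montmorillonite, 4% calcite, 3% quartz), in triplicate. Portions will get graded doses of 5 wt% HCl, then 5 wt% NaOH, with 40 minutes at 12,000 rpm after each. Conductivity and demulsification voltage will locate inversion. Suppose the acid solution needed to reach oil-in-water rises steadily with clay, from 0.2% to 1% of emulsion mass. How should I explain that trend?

These emulsions switch because acid protonates the amines on the cellulose, making the particles more water-wettable so that they favour oil-in-water. The dose you record is the acid needed for that step plus whatever anything else consumes. Your clay contains calcite, which takes up two HCl per CaCO₃, so its share needs estimating before you credit the film.

At 2.5 g of clay, 4% calcite is 0.10 g, or 1.0 mmol. That consumes 2.0 mmol of HCl, equivalent to about 1.5 g of your 5 wt% solution. The emulsion weighs roughly 190 g, taking the oil as 85 g, so the calcite can use acid solution amounting to about 0.8% of emulsion mass. That matches your entire rise from 0.2% to 1%. The same calculation predicts total doses of roughly 0.5% at 1.0 g of clay and 0.8% at 2.0 g.

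Oil might shield some calcite initially, but 40 minutes at 12,000 rpm should give it ample contact with the acidic water. Even if inversion occurs near neutral pH and the reaction stops largely at bicarbonate, calcite would account for about half the rise.

The trend is therefore most simply explained by carbonate neutralising the acid, and it can't be taken as evidence of a stronger interfacial film. The clay may still affect the film, but conductivity and demulsification voltage at inversion won't separate the two causes. Dissolved calcium and retained carbon dioxide may also alter the NaOH step.

To isolate the film effect, repeat the series with clay that has been decalcified with mild acid and thoroughly rinsed, alongside clay-free emulsions containing 0.04, 0.08 and 0.10 g of calcite. Record the equilibrated aqueous pH at inversion as well as the dose. Any clay dependence that survives carbonate removal would be worth pursuing with interfacial rheology.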